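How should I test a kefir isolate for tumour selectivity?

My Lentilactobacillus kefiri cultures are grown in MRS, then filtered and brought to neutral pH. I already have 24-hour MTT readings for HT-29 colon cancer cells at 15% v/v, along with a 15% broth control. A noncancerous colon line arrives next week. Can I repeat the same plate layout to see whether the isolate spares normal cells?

Tolerance of MRS itself can differ tenfold between lines: roughly 3% can halve the MTT signal in BEAS-2B, against roughly 30% in H69. Your lines need their own measurements. If broth dominates at 15%, your matched control cannot rescue the comparison.

Run sterile, pH-matched broth and supernatant on both lines in twofold steps from 16% to 0.0625%. Calculate viability as 100 × (treated − blank)/(untreated − blank). Keep the doses where broth leaves both lines at least 90% viable, and judge selectivity only there, using supernatant viability divided by matched broth viability.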